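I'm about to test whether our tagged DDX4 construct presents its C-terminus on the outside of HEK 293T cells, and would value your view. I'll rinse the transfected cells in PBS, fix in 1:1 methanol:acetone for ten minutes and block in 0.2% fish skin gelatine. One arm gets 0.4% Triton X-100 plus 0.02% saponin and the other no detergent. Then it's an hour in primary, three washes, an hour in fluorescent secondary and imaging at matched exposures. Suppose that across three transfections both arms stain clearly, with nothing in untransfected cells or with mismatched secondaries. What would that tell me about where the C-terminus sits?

The fluorescence reports wherever antibody can reach its epitope. It indicates an external C-terminus only if the plasma membrane still excludes antibody when the primary is applied.

Here, ten minutes in methanol:acetone comes first. These solvents precipitate protein and extract membrane lipids, so they permeabilize as they fix. For the result to mean surface exposure, the membranes would have to survive largely intact, whereas essentially every cell will be opened. Omitting Triton and saponin afterwards cannot restore the barrier.

If DDX4 were entirely cytoplasmic, as is normally expected, both arms would therefore stain clearly. Untransfected cells and mismatched secondaries would still be blank, since those controls test specificity and say nothing about which side of the membrane the epitope occupies.

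The result would show that the construct is expressed and its epitope is detectable, but it would not locate the C-terminus inside or outside. To test that, stain live, attached cells at 4 °C, wash, and only then fix with formaldehyde, keeping a permeabilized arm for comparison. Include a fixable viability dye before fixation and an antibody against an abundant cytoplasmic protein such as tubulin. Peripheral DDX4 staining on cells that exclude both would support surface exposure.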